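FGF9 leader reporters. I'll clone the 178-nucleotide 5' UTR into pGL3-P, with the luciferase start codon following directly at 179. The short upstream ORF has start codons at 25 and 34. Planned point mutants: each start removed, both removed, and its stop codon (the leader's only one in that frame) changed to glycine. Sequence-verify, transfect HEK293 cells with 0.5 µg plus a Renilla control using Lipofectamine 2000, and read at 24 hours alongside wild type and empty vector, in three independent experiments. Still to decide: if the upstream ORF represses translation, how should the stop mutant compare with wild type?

Removing an upstream ORF's start codons keeps ribosomes from initiating there. Removing its stop leaves initiation intact and changes only where they finish. A stop mutant can report those ribosomes as a luciferase fusion, but that relies on the upstream ORF and reporter sharing a reading frame.

Here the starts at 25 and 34 are nine nucleotides apart and share a frame. The distances to luciferase are 179 − 25 = 154 and 179 − 34 = 145, each leaving a remainder of one when divided by three. Both are therefore out of frame with luciferase. Since the mutated stop is the leader's only one in that frame, ribosomes will run past the luciferase start and terminate inside its coding sequence, making no active enzyme.

The size of the effect depends on how wild type makes luciferase. Ribosomes that scan past both upstream starts can still reach it in the mutant. Those that translate the short ORF and then reinitiate are lost, because they now terminate beyond the luciferase start. Elongating ribosomes crossing that start may hinder initiation further. Relief of stalling at the original stop could work the other way, but it would need to be strong, and nothing given suggests it.

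The stop mutant should therefore give less luciferase than wild type, or about the same if leaky scanning supplies nearly all the signal. It should not be expected to relieve repression. A fall would reflect the newly created overlapping ORF and would not mean that the native ORF helps translation. The double start mutant is the proper test and should rise above wild type, with the single mutants probably giving smaller rises. Reporter mRNA should be measured to separate translation from stability. To detect upstream initiation as a fusion, add two nucleotides before the luciferase start in the stop mutant, checking that no new stop arises, and remove luciferase's own ATG.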